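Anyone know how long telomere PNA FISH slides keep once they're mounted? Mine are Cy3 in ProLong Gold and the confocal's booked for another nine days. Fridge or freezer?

Put them in the fridge. Nine days is no problem for Cy3 telomere PNA slides in ProLong Gold, which generally keep well for several weeks at 4 °C in the dark. The probe is stably bound and Cy3 is a robust dye. The freezer at −20 °C is useful if the wait stretches to months, but you don't need it here.

Let them cure first, lying flat in the dark at room temperature for about 24 hours, since the mountant needs to set to reach its proper refractive index. Then seal the coverslip edges with nail varnish, let it dry, and store them in a closed slide box, ideally inside a bag with some desiccant. If they have already gone into the fridge uncured, just bring them out to cure overnight.

On the day, give the closed box 20 to 30 minutes to reach room temperature, which prevents condensation and reduces focus drift. Wipe any dried salt off the coverslips before adding oil. Find your fields using DAPI at low power, and set the Cy3 laser and gain on an area you won't score, because illumination is more likely to cost you signal than storage is.

If you're counting fusions or scoring colocalization, slight fading won't matter much. If you're measuring telomere intensity for Q-FISH, compare slides that were stained and stored together, and image them in one session with identical settings and no saturated spots. Should you need several sessions, include the same control sample in each so you can normalize between them.

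If there's a widefield microscope free, have a brief look at one slide now. That confirms the hybridization worked while you still have time to repeat it before your booking.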